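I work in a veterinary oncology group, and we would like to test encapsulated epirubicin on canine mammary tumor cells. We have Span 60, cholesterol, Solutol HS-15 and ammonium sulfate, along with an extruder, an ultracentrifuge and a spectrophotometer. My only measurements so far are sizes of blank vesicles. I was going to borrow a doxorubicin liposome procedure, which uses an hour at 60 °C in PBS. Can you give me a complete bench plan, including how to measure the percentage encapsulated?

Start at room temperature with pH 9 Tris outside. These niosomes take in doxorubicin without heat, and 60 °C lowers entrapment, apparently because the gradient leaks away. Tris at pH 9 gives about twice the entrapment of PBS, probably by leaving more drug uncharged, though the buffer itself may contribute. Epirubicin is a close relative, but the evidence is thin and concerns doxorubicin, so verify both choices.

1. Prepare a film of Span 60, cholesterol and Solutol at 55:35:10 by moles.
2. Hydrate it with 120 mM ammonium sulfate. Stronger solutions may only enlarge the vesicles.
3. Sonicate and extrude now, since doing so later can spill the cargo.
4. When you are nearly ready to load, exchange into 0.1 M Tris, pH 9.0. Put a small portion in PBS for comparison.
5. Add one volume of 1 mg/mL epirubicin in saline to nine volumes of vesicles. Try roughly 1 mg of drug per 10 mg of membrane material initially.
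6. Let the mixture stand in darkness at room temperature, and hold an aliquot in each buffer at 60 °C. Withdraw samples after 15, 30 and 60 minutes, because uptake can reverse as the gradient fades.
7. Set aside some of each suspension and immediately pellet the rest at 4 °C. Dilute suspension and supernatant by the same factor in 1:1 isopropanol and Tris. Measure at 482 nm against epirubicin standards in that solvent.
8. Calculate the percentage encapsulated as 100 × (1 − supernatant concentration/total concentration).
9. Run vesicles made and suspended in Tris alongside. They may take up a substantial amount despite having no gradient.
10. Centrifuge drug in Tris without vesicles, since precipitate would pass for encapsulated drug. Compare starting and final totals to detect alkaline breakdown.

Doxorubicin would reach a little over half to about two thirds, and epirubicin may differ. Separate out the free drug before dosing your cells.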